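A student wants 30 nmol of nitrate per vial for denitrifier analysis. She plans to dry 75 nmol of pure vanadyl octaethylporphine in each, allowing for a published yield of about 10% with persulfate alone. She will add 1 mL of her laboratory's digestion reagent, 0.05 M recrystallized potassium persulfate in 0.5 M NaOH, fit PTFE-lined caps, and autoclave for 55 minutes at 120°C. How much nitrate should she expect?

The calculation takes a yield from one source and a reagent from another. A yield describes a substance under particular conditions, and mixtures that share an active ingredient may behave very differently if the reaction depletes something else in them. A correction for losses then becomes an error wherever those losses no longer occur.

The ingredient depleted here is hydroxide. Decomposition of 0.05 M persulfate takes about 0.1 M, leaving a weakly basic recipe little reserve, whereas hers keeps about 0.4 M. The low yields associated with persulfate alone come from less alkaline conditions, and probably reflect that difference rather than the pigment's insolubility or stability. Her estimate will be too low.

Stoichiometry cannot say by how much, but her recipe is known to convert nearly all the nitrogen in this dried standard without ultraviolet pretreatment. With four nitrogen atoms per molecule, she should expect close to 300 nmol of nitrate. That overshoots her target tenfold and wastes most of the pigment.

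She should size the aliquots for complete conversion, using 30 ÷ 4 = 7.5 nmol each. She should dry them completely in combusted vials, keep the reagent and cycle as planned, and carry blanks throughout. Before the isotope run, she should measure nitrate by chemiluminescence, subtract the blank, and divide by 30 nmol to confirm a yield near 100%.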